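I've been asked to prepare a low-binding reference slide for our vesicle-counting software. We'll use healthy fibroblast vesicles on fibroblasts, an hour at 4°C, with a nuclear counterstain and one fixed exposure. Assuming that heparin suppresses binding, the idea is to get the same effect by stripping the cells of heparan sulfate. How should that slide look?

This treats adding an inhibitor and removing its supposed target as interchangeable. They can part ways whenever the inhibitor has a second action on the readout. Guanidine, used against the yeast chaperone Hsp104, can halt growth at room temperature, possibly through sterol synthesis, although yeast grow without Hsp104.

Heparin is my guanidine, and stripping is my gene deletion. Since heparin occupies extra partners and may clump vesicles, its effect promises nothing about stripped cells. My low reference might be the brightest slide in the box.

In this very pairing, heparan sulfate can be a barrier despite heparin inhibition. Taking it off either surface can lift binding roughly 2- to 2.5-fold, for reasons still unproven. Not every lab sees this, so I'll pilot it before labeling any slides.

I'll give cells heparinases I and III at 1.2 and 0.6 milliunits/mL for an hour at 37°C, and stain to verify the loss. Then I'll choose the exposure on those cells, making sure that five times the mock signal would still be measurable.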